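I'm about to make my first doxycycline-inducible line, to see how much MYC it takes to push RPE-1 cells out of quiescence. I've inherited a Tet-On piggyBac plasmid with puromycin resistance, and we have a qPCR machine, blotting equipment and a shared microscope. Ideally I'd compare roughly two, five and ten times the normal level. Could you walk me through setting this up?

I'd make a pool, pick clones and titrate doxycycline, checking MYC by immunofluorescence. Low doses often change the fraction of cells that switch on, so twofold on a blot can hide a few very bright cells.

First sequence the plasmid, confirm it carries rtTA and MYC, and run a puromycin kill curve. Standard hTERT RPE-1 cells are already partly resistant, so you may need 10 to 20 µg/ml or, better, a blasticidin marker. Transfect a six-well with about 2 µg of your plasmid and 0.5 µg of a separate transposase plasmid, electroporating if lipids work poorly. Start selection at 48 hours and continue for seven to ten days in tetracycline-free serum. Screen about a dozen clones and keep two or three with low leak and even induction.

Arrest subconfluent cells in 0 to 0.1% serum for 48 to 72 hours, then try 0, 1, 3, 10, 30, 100 and 1,000 ng/ml doxycycline. Blot at 8 and 24 hours against a lysate dilution series. Define normal using cycling parental cells, since quiescent cells have very little MYC.

Measure re-entry with 1 µM EdU over 24 to 48 hours, including serum-stimulated and doxycycline-treated parental controls, and watch for apoptosis. Co-stain for MYC, so that if induction stays patchy you can bin individual cells into your three levels.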